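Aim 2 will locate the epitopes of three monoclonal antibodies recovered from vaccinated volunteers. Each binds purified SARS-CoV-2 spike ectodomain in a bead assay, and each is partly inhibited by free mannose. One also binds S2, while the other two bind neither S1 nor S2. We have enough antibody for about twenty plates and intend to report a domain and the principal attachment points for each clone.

The customary scheme subdivides only reactive subunits, which can discard the answer: an S1-negative antibody may bind the N-terminal domain strongly, even with matched expression hosts. Examples are few, so we will screen all clones against all domains alongside subunits and ectodomain.

Each hit will remain provisional. We will eliminate its N-glycan sites one at a time, including complex-type sites, since mannose recognition does not exclude them. Mutations that shrink the area under the titration curve relative to wild type will be rebuilt, alone and combined, in soluble ectodomain. Only losses reproduced there will support an assignment.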